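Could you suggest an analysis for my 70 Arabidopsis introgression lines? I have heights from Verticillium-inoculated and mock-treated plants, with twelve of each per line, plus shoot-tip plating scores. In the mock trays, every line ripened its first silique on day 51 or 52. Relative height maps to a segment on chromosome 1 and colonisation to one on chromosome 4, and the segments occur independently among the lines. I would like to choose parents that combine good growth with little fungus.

Treat these as two separately selectable traits. Distinct loci can conceal a correlation when lines mature at different speeds, because slow lines may be both more stunted and less colonised. That contribution equals the product of each trait's correlation with maturity time. Your lines ripen within a day of one another, leaving essentially no timing differences to connect the traits, so no adjustment is needed. Plot relative height against colonisation, report the ordinary correlation with its interval, and cross the best carriers of each favourable segment. Confirm both traits in the progeny.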